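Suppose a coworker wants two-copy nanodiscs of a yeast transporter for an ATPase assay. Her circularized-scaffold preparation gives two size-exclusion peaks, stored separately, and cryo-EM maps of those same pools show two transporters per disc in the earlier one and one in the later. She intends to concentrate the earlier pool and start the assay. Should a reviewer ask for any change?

Her plan is sound. Trouble arises when elution position stands in for a count. Human VDAC1 in cMSP1D1, for example, leaves Superdex 200 later with two copies than with one, near the largely single-copy discs of the smaller cMSP1D1ΔH5. But her assignment comes from maps of the very pools she will use, so the copies are already counted, and the behavior of VDAC1 has no bearing on her choice. She should concentrate the earlier pool and run the ATPase assay as planned.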